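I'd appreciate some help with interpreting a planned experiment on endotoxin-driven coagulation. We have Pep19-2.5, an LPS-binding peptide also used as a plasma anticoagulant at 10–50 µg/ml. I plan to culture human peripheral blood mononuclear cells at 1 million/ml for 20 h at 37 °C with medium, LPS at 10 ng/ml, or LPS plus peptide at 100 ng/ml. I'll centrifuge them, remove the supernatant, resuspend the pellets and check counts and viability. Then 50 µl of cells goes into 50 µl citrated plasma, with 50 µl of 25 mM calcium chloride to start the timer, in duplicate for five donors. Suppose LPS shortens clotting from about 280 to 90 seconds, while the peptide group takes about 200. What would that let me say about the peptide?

I start with what the timer measures. In recalcified plasma, the faster clotting caused by LPS-treated mononuclear cells mainly reflects tissue factor induced on monocytes. A shift from 90 back to 200 seconds suggests less of that activity, but since the peptide is also an anticoagulant, I should ask whether enough could reach the plasma to mimic this.

The culture contains 0.1 µg/ml, already 100 to 500 times below the anticoagulant range. Even if every bit stayed with the cells and they were resuspended in their original volume, the threefold dilution in the assay would leave about 0.03 µg/ml, at least 300 times too little. Removing the supernatant lowers that further, and even concentrating the cells tenfold would not close the gap. Carryover is therefore an implausible explanation for more than doubling the clotting time.

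Could the peptide instead be damaging the cells or directly making them less procoagulant? Toxicity is unlikely at this dose, and your counts and viability checks would reveal substantial loss. LPS neutralisation is the more economical explanation, since the peptide binds LPS and is present at ten times its mass. A peptide-only group would check effects on baseline clotting, and a non-LPS stimulus would test specificity, but those refine the mechanism.

I would conclude that Pep19-2.5 at 100 ng/ml substantially, though incompletely, suppresses LPS-induced procoagulant activity of mononuclear cells, at a concentration far below that needed for direct anticoagulation. The likeliest explanation is that it neutralises LPS and so reduces tissue factor induction, although naming tissue factor firmly would require a blocking antibody or direct measurement. I would not turn the recovered 110 of 190 seconds into 58% inhibition, because clotting time is nonlinear in tissue factor activity. A thromboplastin standard curve would probably show a considerably larger reduction.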